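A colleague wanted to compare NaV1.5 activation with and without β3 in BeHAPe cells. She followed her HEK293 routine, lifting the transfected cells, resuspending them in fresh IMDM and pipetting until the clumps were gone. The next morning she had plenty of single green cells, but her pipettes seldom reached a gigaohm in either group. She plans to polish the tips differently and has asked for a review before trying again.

Failed seals like these typically begin at replating. Fresh medium and pipetting shear both make BeHAPe membranes bleb, and her routine supplied both. Adding a beta subunit does not cure this. She should inspect the cell surfaces and change the preparation before changing her tips.

The replacement medium takes over a week to make. She should grow the cells to confluence in IMDM with 10% serum, culture them for another week, filter the medium at 0.22 µm and keep it at 4°C.

At 24 hours after transfection, she should lift with Versene, then wash and resuspend in that conditioned medium. An immediate pass through 10 µm nylon mesh will do most of the separating, so only a little gentle pipetting is needed. The cells then recover for 12–16 hours, sparsely plated in conditioned medium on several 35 mm plastic dishes. She should finish each dish within about 30 minutes of adding bath solution.

This advice rests on one laboratory's qualitative experience, and some blebbing will remain. A trial session will show what yield she can expect.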